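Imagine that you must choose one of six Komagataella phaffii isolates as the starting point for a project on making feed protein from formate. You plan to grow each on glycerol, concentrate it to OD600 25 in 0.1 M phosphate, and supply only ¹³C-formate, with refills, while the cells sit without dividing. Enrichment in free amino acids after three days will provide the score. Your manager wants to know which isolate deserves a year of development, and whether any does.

That investment rests on whether your score reflects assimilation, so look first at the clock. In suspensions like these, free metabolites pick up label and then lose it, although you refill the formate. Day three shows less than day one. You could reject a useful isolate, or cancel the whole project, because you looked after the evidence had faded.

So score the isolates at 24 hours. We can't say that this is the very top of the curve, but it beats 72 whatever lies behind the decline. Give 30 mM labelled sodium formate, then measure and replace what has gone at hours 7, 17 and 22. Those times are serviceable, though they haven't been optimised. Give each isolate an unlabelled twin to establish background.

Now, someone will suggest checking the three-day samples by their methionine. Don't accept that. Methionine remains labelled through the decline. Any case for a later harvest has to be made with serine, glycine and aspartate.

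Rank the isolates on those three at 24 hours, corrected for background, and take that ranking to your manager.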